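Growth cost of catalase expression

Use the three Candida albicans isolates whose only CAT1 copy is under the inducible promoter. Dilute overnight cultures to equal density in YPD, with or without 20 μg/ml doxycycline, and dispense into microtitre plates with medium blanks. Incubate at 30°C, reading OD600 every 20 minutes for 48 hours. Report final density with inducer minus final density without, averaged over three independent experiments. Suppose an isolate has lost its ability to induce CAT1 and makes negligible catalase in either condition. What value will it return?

With negligible catalase in both sets of wells, your subtraction leaves only what doxycycline does by other routes, so the question is how large that is.

Direct inhibition is the main candidate, since doxycycline can bind iron and interfere with mitochondrial translation. Your 20 μg/ml is about 40 μM. YPD contains very roughly 10 to 30 μM iron, so the amounts are comparable, but magnesium and calcium together are at hundreds of micromolar or more and compete for the drug. Candida also has high-affinity iron uptake. This dose is within the range routinely used to control its tetracycline-regulated promoters with little effect on growth in rich medium, and substantial inhibition generally takes considerably more.

Timing shrinks any effect further. At roughly 90 minutes per doubling, the six to eight doublings from a typical inoculum take 9 to 12 hours. Even a 10% slowdown would add only about an hour, leaving ample time to reach the plateau by 48 hours. Doxycycline would have to reduce the final yield to register, and the reader's compressed response at high density would mute a small reduction. Lacking catalase matters little without peroxide stress and applies to both conditions anyway.

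Expect a value of about zero, within experimental scatter, probably no more than a few percent of the final OD either way. That correctly reflects no induced catalase cost. Because an inducing isolate could also catch up by 48 hours, zero alone would not diagnose lost induction; that needs a catalase activity measurement.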